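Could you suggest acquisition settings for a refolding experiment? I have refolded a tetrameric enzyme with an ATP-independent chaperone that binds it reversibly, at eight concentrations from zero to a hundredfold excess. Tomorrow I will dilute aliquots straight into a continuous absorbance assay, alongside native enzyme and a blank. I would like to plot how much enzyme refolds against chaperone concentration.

Allow 30–60 minutes at first, and let your highest chaperone concentration set the final duration. Keep recording until its slope stops increasing, which can take well over ten minutes. Bound subunits may already be nearly native, but carried-over chaperone delays their assembly into active tetramers. Initial rates therefore undercount refolding more severely as you add chaperone.

Fit the steepest sustained linear segment of each trace, wherever it falls. Subtract the blank slope, divide by the equally corrected steepest slope for the same amount of native enzyme, and multiply by 100.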